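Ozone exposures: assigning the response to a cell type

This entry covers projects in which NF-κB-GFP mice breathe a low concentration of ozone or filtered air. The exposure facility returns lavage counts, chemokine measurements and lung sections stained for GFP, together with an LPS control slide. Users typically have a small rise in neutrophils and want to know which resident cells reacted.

1. Keep unstained cell types under consideration. Mild sterile stimuli can inflame lungs without visible GFP, even when LPS slides stain intensely. Whether ozone does this needs checking by the steps below.
2. Collect at least four independent preparations each for ozone, air and LPS. Sample early and at the whole-lung transcript peak, because responses can be brief.
3. Sort lavage macrophages to exclude neutrophil RNA. Isolate CD45-negative, fibroblast-depleted cells from dispase digests, and confirm purity with pro-surfactant protein C, so that signals have a known source.
4. Run qPCR for Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz, since this does not depend on GFP accumulating.
5. Normalise to the mean Ct of Actb and Hprt. Report 2^(−ΔCt), and also 2^(−ΔΔCt) against matching air-exposed cells, because high baseline expression is not induction.
6. Score reproducible increases in several genes as a response, regardless of staining. Requiring GFP would discard weak responders.
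7. Record type I cells as untested, because few survive isolation.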